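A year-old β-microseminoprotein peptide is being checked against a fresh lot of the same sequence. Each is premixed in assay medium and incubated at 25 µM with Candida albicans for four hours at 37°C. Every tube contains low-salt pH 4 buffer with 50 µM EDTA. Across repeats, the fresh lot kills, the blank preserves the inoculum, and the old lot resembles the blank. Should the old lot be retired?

Let N cells be plated, with fraction b surviving the medium and fraction p surviving the peptide. The blank gives C = Nb colonies and treatment gives T = Nbp, so percent killing is 100 × (1 − T/C).

Without a chelator, p near one is ambiguous, because bound calcium can silence intact peptide. Here, however, the medium already supplies two EDTA molecules per peptide, which removes that explanation. The blank shows that the medium is harmless, and the fresh lot validates the assay. The ordinary reading therefore holds, and the old lot should be retired.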